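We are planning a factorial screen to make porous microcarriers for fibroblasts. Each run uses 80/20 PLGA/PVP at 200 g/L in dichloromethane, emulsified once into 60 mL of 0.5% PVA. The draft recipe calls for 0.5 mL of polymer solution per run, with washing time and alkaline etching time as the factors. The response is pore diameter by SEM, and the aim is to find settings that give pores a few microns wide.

The oil-to-water ratio will be settled before the screen begins. The draft sits at 0.8% v/v, below the bath's estimated dichloromethane saturation of 1–1.5%. Although that seems a good way to trap PVP, it tends to give submicron pores, which etching does not reliably rescue. The whole screen could therefore miss the target. Pore size peaks somewhat above saturation, around 2–2.5%, and pores become small or disappear from about 3%.

We will first emulsify 0.9, 1.2, 1.5 and 1.8 mL of polymer solution in separate 60 mL baths, giving 1.5%, 2%, 2.5% and 3%. Mixing, evaporation, drying and washing will be identical. After confirming PVP removal by FTIR, we will measure pores on several particles per batch.

Diameter will be plotted against ratio without fitting a straight line, because we expect a rise and a fall. Testing only a low and a high level could hide that peak. The best ratio will then be fixed throughout the screen. Evidence for the window is limited, so we will locate it again if polymer grade, concentration, mixing or evaporation changes.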